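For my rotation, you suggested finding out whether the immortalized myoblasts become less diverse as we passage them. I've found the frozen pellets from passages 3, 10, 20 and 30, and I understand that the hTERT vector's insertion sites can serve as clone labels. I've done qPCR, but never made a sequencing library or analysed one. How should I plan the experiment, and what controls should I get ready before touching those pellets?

I'd use sonication followed by ligation-mediated PCR, which amplifies the junction between vector and genome. Use linkers with unique molecular identifiers (UMIs), random barcodes that tag each molecule, and size each clone by its share of distinct UMIs. Counting shear breakpoints works for small clones but can underestimate dominant ones, which run out of distinct fragment lengths. Follow a published protocol such as INSPIIRED, ideally with your sequencing core's help.

First get the vector map, because MLV and lentiviral vectors need different primers, and a second vector such as CDK4 may contribute sites too. Confirm that the pellets come from one continuous culture that wasn't cloned at the start.

For controls, prepare untransduced human DNA to reveal false sites, a water blank for contamination, and a clone with a known insertion and matching LTRs. Mix that clone into polyclonal transduced DNA at 1%, 10%, 50% and 75% to test quantification. Practise on these and spare myoblasts, all the way through analysis, before thawing anything.

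Then extract all four pellets together, keep half the DNA, and measure vector copy number by qPCR. Make three libraries per passage in one batch, each from 500 ng to 1 µg (1 µg is about 150,000 cells). Shear to roughly 400 to 500 bp, ligate the UMI linkers, and run nested PCR with unique dual indexes. Keep setup away from PCR products, since carryover looks like a persistent clone. Ask for about a million paired 150 bp reads per library, with around 20% PhiX because the reads start identically.

Use an existing pipeline to call sites. A 95% whole-read identity cutoff can occasionally erase a real clone, possibly because its flank differs from the reference, so check for missed large sites with BWA-MEM, filtering on mapping quality and an intact junction. With settings fixed across passages, compare Shannon diversity and the top ten sites' share after subsampling to equal UMI counts. A decline larger than the replicate scatter supports clonal narrowing, although only in this culture. Sites that rise and fall together may belong to one clone.

If library making proves a hurdle, outsourcing is sensible for just four samples. Either way, you can confirm the biggest clones with junction-specific qPCR, which you already have the skills for.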